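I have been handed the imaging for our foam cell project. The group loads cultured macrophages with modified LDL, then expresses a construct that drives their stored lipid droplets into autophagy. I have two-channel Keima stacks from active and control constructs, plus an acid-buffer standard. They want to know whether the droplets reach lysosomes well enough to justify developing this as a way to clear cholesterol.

Normally I would count acidic droplets, but this cargo might weaken acidification precisely where delivery is greatest. My acid standard cannot test that. I don't know whether macrophages behave this way, so I need to look.

For both constructs, I'll image neutral lipid with tagged LAMP1 and ask what share of fully enclosed droplets Keima detects. If that share drops with the active construct, I'll judge delivery by enclosure. I'll also check surface LAMP1 and lipid released into serum-free medium, since exocytosis would leave my stacks showing only what stayed.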